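In pigmented rat eyes dissected for small-molecule drug measurement, brief formalin fixation yields retina nearly free of retinal pigment epithelium (RPE)-choroid. Fresh or frozen dissection seems to leave more pigment behind, although that comparison rests on handling experience. Carryover inflates retinal values for melanin-binding drugs: if RPE-choroid holds 100 times the retinal concentration, 1% contamination doubles the result. Formalin probably helps by firming the tissues and detaching the retina.

Fixation has a cost. For oral dexamethasone and levofloxacin in albino rats, it halves concentrations in the posterior segment (retina, RPE-choroid and sclera together) and lowers corneal values nearly as much, possibly through leaching or swelling. In pigmented rats, posterior dexamethasone reads about 30% lower, at the edge of accepted assay variation, while the strong melanin binder levofloxacin barely changes. Recovery from retina alone is not established, so treat retinal values as approximate.

Dissect fresh if you only need cornea, iris-ciliary body, lens, fluids or the whole posterior segment. For separate layers, here is one workable procedure.

1. After euthanasia and before enucleating, draw about 10 µL of aqueous with a 30G syringe. Collect about 6 µL of vitreous by glass capillary through a 20G puncture 2 mm behind the limbus.
2. Fix the eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature.
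3. Remove the anterior tissues and residual vitreous, and lift off the retina. Pick off pigment and discard heavily contaminated pieces.
4. Peel the RPE-choroid from the sclera. Expect sclera to retain pigment and read high for melanin binders.

Choose the extraction solvent by incubating 1 µM drug with 1 mg/mL Sepia melanin for two hours and measuring recovery from the pellet. For levofloxacin, add 100 mM ammonium hydroxide to ethanol:water (4:1), which raises recovery severalfold, to roughly 60%. Dexamethasone recovery stays near half, and repeated washing adds little for either.

For each drug and strain, fix one eye from each of about three dosed rats and dissect the other fresh, keeping the posterior layers together in both. Compare weights and drug amounts, and assay the used formalin. This detects overall swelling or loss, but can miss changes confined to the retina. Then use fixed eyes to separate the retina, and report any bias you found.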